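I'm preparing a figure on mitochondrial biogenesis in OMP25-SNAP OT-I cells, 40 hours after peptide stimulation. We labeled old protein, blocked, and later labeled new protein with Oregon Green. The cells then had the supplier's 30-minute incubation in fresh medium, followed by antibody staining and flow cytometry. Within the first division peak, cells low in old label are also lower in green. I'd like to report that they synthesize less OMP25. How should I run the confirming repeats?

Drop the incubation in fresh medium before drawing that conclusion. Cells low in old label clear new label fastest through autophagy, and half an hour at 37°C can already cost them signal. Repeating the same schedule would repeat the bias.

Stain with 5 µM Oregon Green for 30 minutes at 37°C, do two or three cold washes with five-minute spins at 4°C, and acquire immediately from ice. Keep essential antibody staining short and cold. Your cells should sit well above tag-negative and freshly blocked controls; otherwise, wash more or use less dye.

Put parallel aliquots back at 37°C right after labeling, with 20 nM bafilomycin A or vehicle, and read at 30, 60 and 120 minutes. Within each division and old-label gate, subtract the time-matched tag-negative median from the green median to obtain S(t).

Plot S(0) as your best synthesis estimate, though it includes earlier turnover, and S(t)/S(0) as retention. A gap that opens only on warming and narrows with bafilomycin should be reported as clearance.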